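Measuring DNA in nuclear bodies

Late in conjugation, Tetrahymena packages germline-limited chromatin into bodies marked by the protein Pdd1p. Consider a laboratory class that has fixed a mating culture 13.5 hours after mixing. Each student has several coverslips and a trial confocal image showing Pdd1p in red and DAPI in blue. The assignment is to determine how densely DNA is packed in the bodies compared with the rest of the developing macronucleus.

A stain reports both how much DNA is present and how readily that DNA binds it. These bodies look depleted with DAPI, yet anti-DNA antibodies label them intensely. They probably hold concentrated DNA that DAPI underreports. As the mechanism is unknown, any replacement dye must first be checked against the antibody.

Label the coverslips with a sequence-independent antibody to double-stranded DNA, anti-Pdd1p raised in a different species, and DAPI. Adjust permeabilization and antibody dilution until contrast is steady. In one confocal plane, draw the bodies from Pdd1p, keeping DAPI holes inside the nuclear outline. Subtract background from the body and nucleoplasm means, then divide the first by the second. Record this ratio for both DNA labels. Expect more than 1 with the antibody and less than 1 with DAPI.

A trustworthy signal resists RNase but disappears after DNase or when the anti-DNA antibody is left out. For independent support, detect an eliminated repeat by in situ hybridization, then stain Pdd1p. The underlying evidence is qualitative, and the ratios express relative staining only.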